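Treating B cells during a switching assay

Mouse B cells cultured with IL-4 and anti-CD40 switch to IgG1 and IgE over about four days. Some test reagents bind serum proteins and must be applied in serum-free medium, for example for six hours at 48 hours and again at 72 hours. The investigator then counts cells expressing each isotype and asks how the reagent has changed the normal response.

The treatment medium needs a glucocorticoid as well as the usual stimuli and 2-mercaptoethanol. Although known as immunosuppressants, glucocorticoids act directly on stimulated B cells to favor IgE, and fetal bovine serum ordinarily provides them. Two short withdrawals are enough to reduce IgE while leaving IgG1 almost intact. A vehicle control shares this deficit, and an IgG1 control fails to reveal it.

Establish the replacement dose as follows.

1. Start cultures in serum medium with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. From 48 hours, use 5 ng/mL and 0.5 µg/mL, respectively.
2. Allocate cells from every mouse to continuous serum, withdrawal alone, and withdrawal with corticosterone or dexamethasone. Center a dose series on 100 ng/mL, and equalize solvent and washes.
3. Supply the steroid throughout both withdrawals. Afterward, wash the cells and return them to serum medium.
4. At 96 hours, expose cells to 0.1% trypsin for one minute to remove IgE held on receptors. Stop with cold serum, fix, and stain intracellular IgE and IgG1.
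5. Divide the gain in IgE percentage produced by steroid by the loss produced by withdrawal. Choose a dose for which this ratio is close to one. Higher values indicate overshoot.
6. Use that dose in both reagent and vehicle wells. Where mechanism matters, repeat the pair without steroid, because a reagent may act by blocking steroid support.

To confirm the cause, pulse cells in complete medium with a nontoxic dose of the receptor antagonist mifepristone. IgE should decline while IgG1 is preserved.

Pure steroid has the advantage of adding no protein. B-27 works because it contains corticosterone, but it also carries albumin. Defined lipids, progesterone and triiodothyronine should not be relied on as substitutes.

This guidance rests on mouse cultures in 15% serum. It should not be assumed to hold for human cells or baseline IgE in living mice.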